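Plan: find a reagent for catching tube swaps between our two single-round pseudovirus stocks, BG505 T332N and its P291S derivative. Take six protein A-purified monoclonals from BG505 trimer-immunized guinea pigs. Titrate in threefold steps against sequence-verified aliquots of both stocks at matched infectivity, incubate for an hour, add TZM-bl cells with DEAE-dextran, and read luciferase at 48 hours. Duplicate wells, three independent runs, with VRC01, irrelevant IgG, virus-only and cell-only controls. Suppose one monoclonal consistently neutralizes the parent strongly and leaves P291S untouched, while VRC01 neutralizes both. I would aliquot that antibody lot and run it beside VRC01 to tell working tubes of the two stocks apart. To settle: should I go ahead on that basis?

There is a good structural reason for the pattern you describe. BG505 lacks a glycan at position 289 because proline at 291 leaves the glycosylation motif incomplete. P291S restores that motif, allowing a glycan to cover part of an exposed patch that trimer immunization can target. An antibody against that patch should neutralize the parent and lose activity against the derivative, although your identity test works whether or not that is the exact mechanism.

The new site might be incompletely occupied, leaving some P291S virions sensitive and blurring the distinction. That would appear as partial neutralization, however, and your derivative is untouched across three titrations. Occupancy could shift under different production conditions, but you are identifying tubes of the same two stocks you tested. Because the viruses are single-round, they will not drift through passage either.

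A dead or overly concentrated tube could also mislead. Virus-only and cell-only wells expose lost infectivity, matched input argues against a dose artefact in the original comparison, and VRC01 shows that a resistant sample still gives neutralizable, Env-dependent infection. Toxicity or contaminants carried through protein A purification should suppress both stocks, so they cannot readily explain the selectivity. Aliquoting the tested lot avoids variation between preparations. Finally, a little of one stock mixed into the other could escape notice, but your aim is to catch whole-tube swaps, which should give a large difference.

I would go ahead as planned. Given that result against sequence-verified aliquots, I am confident that the risk of confusing the two stocks with this antibody beside VRC01 is low.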